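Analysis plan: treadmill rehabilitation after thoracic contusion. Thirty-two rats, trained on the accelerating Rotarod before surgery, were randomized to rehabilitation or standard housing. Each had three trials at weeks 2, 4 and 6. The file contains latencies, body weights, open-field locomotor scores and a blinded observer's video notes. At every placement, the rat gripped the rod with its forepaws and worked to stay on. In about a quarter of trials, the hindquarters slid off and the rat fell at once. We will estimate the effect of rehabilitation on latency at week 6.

The natural first choice is to score immediate falls as 0 s, average each rat's trials and compare the groups. We will do exactly that.

This scoring misleads when injured rats decline to hold on, as even well-trained animals may. Their zeros then say little about ability, and they add variance and dilute group differences. Here, the video notes record grip and effort at every placement. Each zero therefore belongs to a rat that tried and could not support itself, and it is a valid measurement.

The analysis will proceed as follows.

1. Keep group labels masked while checking the file for duplicate rows and entry errors.
2. Enter 0 s for each immediate fall and the recorded latency for every other trial. Retain all zeros, since removing them would discard the worst performances and overstate recovery.
3. Average the three trials to obtain one value per rat per session. The rat is the experimental unit.
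4. Unmask the groups and plot individual values by week, with group means.
5. Estimate the primary effect as the week 6 mean for rehabilitation minus the week 6 mean for standard housing.
6. Obtain a 95% confidence interval by resampling rats within each group 10,000 times. Obtain a two-sided p-value from 10,000 permutations of the group labels, using a threshold of 0.05. Neither procedure requires normally distributed latencies.
7. Summarize weeks 2 and 4 descriptively, and give the number of zero trials by group and week.
8. Present open-field scores and body weights alongside the latencies. Compare any late decline with weight gain, since growth may make the task harder.

The report will state that all trials were attempted and that all were included in the analysis.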